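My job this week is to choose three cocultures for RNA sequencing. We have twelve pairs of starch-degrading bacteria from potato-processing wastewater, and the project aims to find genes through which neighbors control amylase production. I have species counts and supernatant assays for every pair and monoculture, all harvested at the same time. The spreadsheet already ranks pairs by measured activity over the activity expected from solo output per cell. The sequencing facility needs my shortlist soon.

My shortlist depends entirely on that expected value. If amylase plateaus with density, a strain can fall fivefold and still supply almost its full solo activity. The spreadsheet would score that as induction, and would score a flourishing strain as repressed. I could spend the budget on pairs that merely change each other's growth, so calibration comes first.

1. I will convert the assays to rates, because fractions of starch degraded are not additive, and test blended monoculture supernatants with dilution accounted for. Pairs whose enzymes synergize or destroy each other cannot be ranked this way.

2. I will grow every strain alone, including the vigorous ones, to final densities bracketing its solo and paired counts. Starting starch and harvest time stay fixed.

3. Dependent strains will get graded partner spent medium, initially about 1:40 to 1:10. A 30 kDa ultrafilter should remove amylases above 50 kDa, and I will confirm that the filtrate is inactive. If different donors give different curves, density alone cannot predict that strain's output.

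4. I will fit V(n) = un/(K + n), with u the plateau and K the half-saturation density, alongside a proportional model. Evidence for saturation covers few species, so this comparison matters. Well below K, the spreadsheet's scaling is fine.

5. For each pair, P is the sum of the curves at paired counts and S is their sum at solo counts. The added monoculture measurements should match S, and they are a sufficient expectation if both strains stay on their plateaus.

6. With O as observed activity, I will tabulate P − S for population change and O − P for apparent secretion change, carrying through fitting and counting errors. Opposite signs could hide a good candidate behind an ordinary total.

I will shortlist the pairs whose O − P most convincingly differs from zero. They remain candidates for regulation, since a poor curve also leaves a remainder, particularly for a rescued strain.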